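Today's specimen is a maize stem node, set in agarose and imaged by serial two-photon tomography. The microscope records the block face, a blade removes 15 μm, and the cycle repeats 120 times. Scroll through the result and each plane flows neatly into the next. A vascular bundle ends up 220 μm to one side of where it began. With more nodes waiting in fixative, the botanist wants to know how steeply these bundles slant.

That slant could belong to the instrument. Neighbouring planes can agree while the stack drifts a few hundred microns, mostly one way, and aligning on tissue cannot distinguish this from anatomy. So embed the next nodes among fluorescent agarose spheres about 90 μm across. Each spans several sections, and a sphere cannot lean. Match their centres between planes, then solve for all plane offsets together by uncertainty-weighted least squares, holding one plane at zero. Subtract those offsets before calculating the slant. Evidence on drift size comes from one instrument, so measure yours.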